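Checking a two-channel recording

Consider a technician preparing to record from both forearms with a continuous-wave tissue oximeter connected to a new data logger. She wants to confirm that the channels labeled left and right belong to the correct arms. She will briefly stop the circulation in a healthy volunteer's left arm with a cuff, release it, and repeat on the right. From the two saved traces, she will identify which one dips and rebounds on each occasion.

An occlusion trace offers two kinds of information, its shape and its numerical rates. The rates depend on the instrument. In healthy young forearms at rest, the time-domain hDOS yields a descent about half as steep as the continuous-wave INVOS 5100C, followed by a slower return. An acceptance test demanding a certain number of points per minute would therefore need a reference obtained with the same device, probe geometry and muscle.

Identifying a channel uses only the shape. Saturation declines in the occluded arm and rises on release, and a standard continuous-wave instrument displays this plainly. Since the technician asks only which trace responds, the steepness has no bearing on her conclusion.

The procedure is accordingly simple. Record both channels until they are steady, mark the time, and inflate the left cuff to 50 mmHg above systolic pressure. Hold it until a clear decline appears, usually within a minute or two, then release and watch the recovery. Repeat on the right. If each dip appears under the correct label, accept the wiring; if the dips are reversed, swap the labels and begin recording.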